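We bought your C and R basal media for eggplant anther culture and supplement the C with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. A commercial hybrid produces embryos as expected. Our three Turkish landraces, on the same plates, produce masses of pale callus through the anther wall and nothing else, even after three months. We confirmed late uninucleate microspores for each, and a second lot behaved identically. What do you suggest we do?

We suggest trying a different induction medium for the landraces, alongside lower hormones in C. The hybrid's response on the same plates and the matching second lot make a medium fault unlikely, so keep it on your present recipe. Eggplant genotypes differ widely, and some that give only callus on standard C form embryos directly on an auxin-free medium with less sugar.

Use 2.2 g/L MS with vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Make the whole recipe, since the benefit may not come from the hormone alone. Embryos can appear within a month, but it may not suit your landraces, so compare before scaling up.

In the same run, try C with 2,4-D at 0.1, 0.5 and 1 mg/L, each with 1 mg/L kinetin, alongside your present recipe. Keep the sucrose in C at 12% and use about 100 anthers per landrace per treatment, splitting each bud among treatments and including the hybrid as a control. Chill all buds at 4 °C for 24 hours before plating. Give eight days at 35 °C in darkness, move to 25 °C in light, and transfer on day 12 to R with 3% sucrose and 0.1 mg/L kinetin, refreshing every 15 days. Remove the filaments completely and discard bruised anthers, because wounds callus readily. Include some slightly younger buds too, as the thick wall delays the medium reaching the microspores.

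The second possibility is that the microspores are not being induced at all. Squash a few anthers in DAPI at two to three weeks. Multinucleate structures mean that induction works and suppressing the callus is worth pursuing. If there are none, compare four, eight and twelve days of heat, using buds from young plants with the fruit removed.

Before discarding your present cultures, check ten or so calli per landrace by flow cytometry, since microspore callus can also burst through the wall. A haploid peak indicates microspore origin, whereas diploid callus needs markers heterozygous in the donor plant to tell doubled haploid from somatic tissue. Callus of microspore origin can be regenerated on MS with 4 mg/L zeatin and 0.2 mg/L IAA.

If all these media still give only wall callus, switch to isolated microspore culture in liquid NLN medium, which removes the wall altogether, although it usually yields plants through callus. Should you only need uniform lines, a few generations of selfing may be less work.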